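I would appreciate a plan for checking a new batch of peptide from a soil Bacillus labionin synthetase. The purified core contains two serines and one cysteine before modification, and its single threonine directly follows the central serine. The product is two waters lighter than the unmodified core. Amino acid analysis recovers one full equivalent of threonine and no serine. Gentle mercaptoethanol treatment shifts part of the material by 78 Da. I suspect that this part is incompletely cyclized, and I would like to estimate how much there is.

A 78 Da shift arises when mercaptoethanol adds across the double bond of a dehydrated residue. Serine supplies dehydroalanine (Dha), and threonine supplies dehydrobutyrine (Dhb). A complete labionin uses up two Dha residues, whereas a product that stops at lanthionine has the same mass and keeps one available.

Labeling can misreport cyclization when an in-ring Dhb adjoins the central labionin residue, because the finished ring can activate it toward thiols. Your threonine occupies that position, but you recover all of it, and Dhb would not return to threonine on hydrolysis. The two serines account for both water losses. There is thus no Dhb to activate, and you can read the adduct as residual Dha in the ordinary way.

1. Treat a reduced aliquot with iodoacetamide. A gain of 57.02 Da reveals free cysteine and hence molecules with no ring at all.

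2. Incubate a separate aliquot at about 10 µM with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Include a sample without thiol.

3. Run LC-MS at one and five hours. Look for +78.01 Da and also +156.03 Da, since uncyclized molecules can react twice. If labeling is still rising, continue until it levels off.

4. Divide the summed adduct signals by the total of adduct and unreacted signals. At the plateau, this estimates the incompletely cyclized fraction, assuming that the species ionize similarly. Before the plateau, treat it as a lower bound.

5. Fragment the labeled peptide to check that the addition maps to a former serine, as far as coverage allows.

6. Hydrolyze and derivatize some untreated material, and use LC-MS to confirm which of labionin and lanthionine are present.

If iodoacetamide adds nothing and you see only a single thiol addition, report the labeled fraction as lanthionine plus Dha.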